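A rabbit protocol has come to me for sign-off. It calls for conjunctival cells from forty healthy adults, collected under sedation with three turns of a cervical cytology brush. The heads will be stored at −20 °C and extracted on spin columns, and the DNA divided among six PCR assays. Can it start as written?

We'd be trusting a stiff instrument to retrieve very little material from a narrow space. Scraping is only part of retrieval. Cells that are never touched, that drop off, or that stay stuck through extraction contribute nothing. If this brush loses out in those ways inside a rabbit's eyelid, we could run short before the sixth assay.

I know that in healthy cats a small flocked swab beats a cervical brush five- to sixfold for host DNA, softness notwithstanding, probably in part because it fits better. I can't assume that figure for rabbits. Before signing, I'll ask for both devices on about 28 uninfected animals with quiet eyes, one device per eye, allocated at random. We'll extract as planned, quantify a single-copy rabbit gene in duplicate, and let the paired Ct differences choose the collector.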